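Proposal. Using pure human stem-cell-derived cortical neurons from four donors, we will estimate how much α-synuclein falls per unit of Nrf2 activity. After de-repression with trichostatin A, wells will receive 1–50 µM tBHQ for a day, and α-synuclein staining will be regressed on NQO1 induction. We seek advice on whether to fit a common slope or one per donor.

Review. In either model, the dose that raises pathway activity also raises chemical stress. When two influences climb together and pull an outcome in opposite directions, a slope cannot separate them.

Here stress could flatten the line, understating Nrf2's benefit and making fragile donors seem unresponsive. That remains a suspicion for human cells. In de-repressed mouse cortical neurons, however, 10 µM tBHQ can induce targets while α-synuclein holds steady, perhaps through offsetting oxidative stress. Nanomolar CDDO-TFEA, gentler at the same activation, does reduce it.

Before choosing a model, test 5–250 nM CDDO-TFEA beside your tBHQ series for 8 hours. Equate doses by the Nrf2 target SRXN1 in astrocytes, then compare the stress gene JUN in each donor's neurons, adding survival at 24–48 hours. Build the regression on whichever compound activates Nrf2 across a range free of JUN induction and death, and only then test whether donors need separate slopes.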